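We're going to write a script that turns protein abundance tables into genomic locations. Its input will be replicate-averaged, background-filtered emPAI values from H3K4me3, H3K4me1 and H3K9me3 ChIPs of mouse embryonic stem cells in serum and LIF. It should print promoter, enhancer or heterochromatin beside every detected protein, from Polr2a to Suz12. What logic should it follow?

Give the script a Polycomb lookup list and an "ambiguous" output. Each score reflects protein recovered with one mark, so when an H3K4 mark wins, define R = emPAI(H3K4me3)/emPAI(H3K4me1). Picking the maximum means promoter for R > 1 and enhancer for R < 1, discarding the distance from 1. Promoter-bound PRC2 falls just below 1 in these cells and is therefore mislabelled.

It follows that the script must retain both identity and margin. Print R, flag Polycomb subunits, and send near ties and every PRC2 enhancer call to ChIP-seq for assignment.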